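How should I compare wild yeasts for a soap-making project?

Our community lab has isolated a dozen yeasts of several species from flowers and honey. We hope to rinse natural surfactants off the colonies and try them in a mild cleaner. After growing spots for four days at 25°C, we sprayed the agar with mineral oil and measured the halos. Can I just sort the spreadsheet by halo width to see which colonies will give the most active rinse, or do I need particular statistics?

You need to test the rinse itself, and that matters more than your choice of statistics. A halo shows how far active material has traveled from a colony. Different yeasts can make surfactants with quite different solubilities, so a mobile one may produce a broad halo while a less mobile one remains where you intend to harvest it. Repeating the spray would only make that biased ranking more precise.

Run both tests on all twelve:

1. Spot 5 µL of each culture onto two plates of your usual medium, and grow them together for your four days. Use at least three independent cultures per yeast.
2. Spray one plate, photograph it straight away, and measure the gap between the colony margin and the outer edge of the halo.
3. Transfer the colony from the oil-free plate into 500 µL of sterile water and vortex for 10 seconds. If colonies vary in size, adjust the suspensions to equal optical density.
4. Lay Parafilm flat, add a 20 µL drop, and photograph it at one minute. A wider drop means more activity.
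5. Measure drops of water and 1% SDS too. A nonproducing yeast will reveal any spreading caused by cells or medium.
6. Score the diameters as (sample − water) / (SDS − water), making water 0 and SDS 1. If your best samples level off together, compare twofold dilutions.

Make a ranking from each test, with ties for differences inside replicate error, and graph score against halo width. If they agree, one list will do. A narrow halo with a wide drop points to surfactant held at the colony. A broad halo with a beaded drop suggests that it escaped into the agar or that your extract is too dilute. Repeat those cases and record both numbers without averaging them.

For your rinse, choose by drop score, and write a yeast off as inactive only if it fails both tests. The scoring rules are not validated, and only your graph will show how much halos mislead for these yeasts. Neither test gives a concentration, and water may recover very oily compounds poorly.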